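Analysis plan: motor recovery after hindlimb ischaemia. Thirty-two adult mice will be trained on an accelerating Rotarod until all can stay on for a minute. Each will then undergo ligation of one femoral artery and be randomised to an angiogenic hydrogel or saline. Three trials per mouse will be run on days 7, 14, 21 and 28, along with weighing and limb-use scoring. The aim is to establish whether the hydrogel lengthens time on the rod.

Participation will be recorded separately from latency, because even trained mice may decline the task. Scoring refusals as zero would add variance and dilute the treatment difference, while deleting all zeros would remove the weakest animals.

The following rules are fixed before surgery.

1. Since the forelimbs are unaffected, an attempt means grasping the rod with the forepaws and trying to stay on. A blinded operator will judge this before noting the time, and a second blinded rater will check the video.
2. Attempts receive their latency, or 0 s if the mouse cannot support itself.
3. After a non-attempt, including a jump, we will check for pain, illness and cage-lid grip, and allow two rested retries. Persistent non-attempts are refusals, with latency left blank.
4. Session means will include attempted trials only. Sessions without any are missing.
5. We will tabulate refusals by group and day. Because they may reflect impairment, we will also analyse them as zeros and report whether the conclusion changes.

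The criterion is unvalidated, so limb-use scoring remains primary unless a pilot shows good participation.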